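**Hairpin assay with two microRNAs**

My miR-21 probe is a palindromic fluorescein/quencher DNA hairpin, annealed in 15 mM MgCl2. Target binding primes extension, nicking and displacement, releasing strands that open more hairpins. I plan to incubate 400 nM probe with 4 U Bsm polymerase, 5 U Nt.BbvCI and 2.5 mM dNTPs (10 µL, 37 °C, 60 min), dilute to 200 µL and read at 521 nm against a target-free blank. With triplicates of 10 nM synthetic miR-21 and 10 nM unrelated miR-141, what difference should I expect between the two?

I'll start with what each RNA can do to the probe. miR-21 pairs with the hairpin, opens it and starts extension, nicking and displacement. At 10 nM against 400 nM probe, simple binding could open only 2.5% of the hairpins, so a large signal depends on that cycling, for which an hour is reasonable. miR-141 lacks the complementarity needed to compete with the stem.

What could light up the probe without a target? Strand-displacing polymerases can make DNA with no added template, and nicking enzymes can accelerate this. To erase my difference, though, those products would have to open much of the probe or exhaust the reagents within an hour. Such synthesis is most troublesome at higher temperatures or over longer incubations, and its mostly repetitive products have no particular reason to match my hairpin. At 37 °C, against a substantial 10 nM trigger, I expect it to be a minor competitor.

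I also wonder about the palindromes, since briefly opened hairpins could pair and prime one another. This leak could feed the same amplification cycle, but it must wait for the stem to open, and magnesium stabilises the closed form. The miR-21 reaction has a considerable head start. Either background would also appear equally in the blank and the miR-141 tubes, so it would narrow my signal window without making miR-141 look positive. Only a blank approaching the fully opened probe's fluorescence would spoil the comparison.

I therefore expect miR-21 to give clearly higher fluorescence at 521 nm, with miR-141 at or very near the blank. My rough guess is a severalfold difference in raw signal, depending on quenching efficiency and leak. After blank subtraction, miR-141 should give only a small fraction of the miR-21 response. The dilution leaves 20 nM fluorescein, which is readily measurable, so I would run it as planned.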